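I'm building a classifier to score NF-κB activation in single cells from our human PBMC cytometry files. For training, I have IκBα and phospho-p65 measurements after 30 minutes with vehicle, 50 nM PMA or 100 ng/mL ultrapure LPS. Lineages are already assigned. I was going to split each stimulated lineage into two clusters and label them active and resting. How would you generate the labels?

These measurements arise when IκB kinase triggers IκBα destruction and p65 becomes phosphorylated. PMA starts that process through protein kinase C in nearly every T and B cell, with no need for ionomycin. Staining and protein abundance vary between cells, so the shifted distribution can still overlap vehicle. Forcing two clusters would cut one responding population in half and invent resting T cells.

Assign labels by condition and lineage instead.

1. Label vehicle cells as resting.
2. Label all PMA-treated T and B cells as active, after checking that their peaks moved together toward less IκBα and more phospho-p65. Set aside files with a large, separate baseline T cell peak, and ask about reagent, temperature and fixation.
3. Take active monocyte examples from LPS. Exclude PMA-treated monocytes and LPS-treated lymphocytes from the active class, because neither responds robustly.
4. Center each lineage on its donor's vehicle values and report probabilities, since overlap makes individual calls uncertain.

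These patterns are established in few people, so inspect every donor's overlays and validate on donors withheld from training.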